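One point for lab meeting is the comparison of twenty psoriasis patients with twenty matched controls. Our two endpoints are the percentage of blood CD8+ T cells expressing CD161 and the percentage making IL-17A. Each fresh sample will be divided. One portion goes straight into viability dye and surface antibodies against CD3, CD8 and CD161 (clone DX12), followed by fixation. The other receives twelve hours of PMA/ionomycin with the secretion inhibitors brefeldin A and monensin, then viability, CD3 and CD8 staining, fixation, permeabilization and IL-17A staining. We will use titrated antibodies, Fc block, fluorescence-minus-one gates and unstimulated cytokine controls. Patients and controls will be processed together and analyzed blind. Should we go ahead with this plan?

I have one blood sample becoming two tubes, and I want to know whether each still represents the donor when it reaches the cytometer. In the first, the cells meet the antibodies while fresh and unstimulated. I know that activation can lower surface CD161 and that fixation can alter epitopes, but DX12 has bound before fixation and these cells never see PMA. Neither concern survives that order of steps.

The second tube spends twelve hours being strongly stimulated. Any CD161 lost here is irrelevant, because I am not using it to find these cells. Could I lose the CD8 T cell gate itself? From what I know of PMA, its severe effect is on CD4, while CD3 and CD8 usually dim but remain separable. Staining for CD3 also keeps CD8-positive NK cells out of both denominators.

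Meanwhile, IL-17A accumulates behind the secretion block, stays through fixation and becomes accessible on permeabilization. Twelve hours with both inhibitors is on the long side, and some cells will die. Preferential death of the producers is a risk that a viability dye cannot undo. Still, this duration is within ordinary practice, the dye goes on after stimulation so losses should be visible, and both groups are handled together. Nothing here suggests a difference in survival large enough to justify changing the protocol.

At the cytometer, IL-17A producers will be rare, so background could matter. Dead cells are excluded, Fc binding is blocked, and the unstimulated and fluorescence-minus-one controls show where background ends. Blinding keeps expectations from moving those gates.

Finally, I get two percentages per person from different cells. That would be a flaw if I wanted to show that the CD161-positive cells are the ones making IL-17A. But the stated endpoints are separate frequencies among CD8 T cells, and each tube measures one of them under suitable conditions.

I am fairly confident that the design answers the question being asked, so I will tell lab meeting that we should go ahead as planned.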